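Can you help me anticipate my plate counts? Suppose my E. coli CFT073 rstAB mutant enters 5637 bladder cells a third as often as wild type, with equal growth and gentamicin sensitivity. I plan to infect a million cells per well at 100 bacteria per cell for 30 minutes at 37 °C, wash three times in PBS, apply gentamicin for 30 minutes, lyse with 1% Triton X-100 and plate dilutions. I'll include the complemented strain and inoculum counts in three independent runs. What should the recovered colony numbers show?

A bacterium added to the well has 30 minutes to settle, attach and enter. If it gets inside, it spends another 30 minutes sheltered from gentamicin, with little time to divide, and then meets Triton, which E. coli generally tolerates well.

Its shelter could fail, however. CFT073 makes haemolysin, and a damaged host cell may detach or admit gentamicin. If the strains differed in toxicity, counts would partly reflect host survival. Erasing a threefold difference would require wild-type wells to lose about two thirds of their infected cells while mutant wells lost none. That is unlikely here, since toxin must accumulate, most bacteria are washed away at 30 minutes, and the rest of those outside are then killed. Such losses are mainly a concern in infections lasting hours, and a look at the monolayers before lysis would reveal gross damage.

The mutant should therefore yield about one third as many colonies as wild type after normalising to inoculum, with the complemented strain near wild type. Absolute recovery cannot be predicted closely, but as a rough illustration, 0.03% of the 10⁸ bacteria added would give 30,000 CFU per well for wild type and 10,000 for the mutant.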